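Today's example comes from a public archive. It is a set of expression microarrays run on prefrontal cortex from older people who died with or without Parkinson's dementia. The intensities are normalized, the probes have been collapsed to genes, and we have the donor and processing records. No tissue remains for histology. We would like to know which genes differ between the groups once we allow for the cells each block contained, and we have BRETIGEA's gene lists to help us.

An array sees a mixture just as a sequencer does. If a block is rich in astrocytes, the astrocyte genes should rise together, and that agreement is what gives a score meaning. Simply using all six lists assumes it holds for every one.

Expect it to fail for oligodendrocyte progenitors, or OPCs. In older cortex, a typical pair of their markers correlates near 0.1, while other types manage roughly 0.4 to 0.8. So our starting model has neurons, astrocytes, microglia, oligodendrocytes and endothelial cells.

Probes vary in quality, so verify this on your platform. Build a Pearson correlation matrix for each type's best 100 markers and take the median off the diagonal. Then make 100 random panels per type, with 50 genes from the best 500, or 25 from 250 for OPCs. Score the arrays with each panel and correlate the results. There is no validated threshold, but when both genes and panels disagree, remove the type.

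Could you just correlate a score with its own markers? No, because you built it from them.

Finally, regress log intensity on diagnosis, batch, RNA integrity, age, sex and the retained scores.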